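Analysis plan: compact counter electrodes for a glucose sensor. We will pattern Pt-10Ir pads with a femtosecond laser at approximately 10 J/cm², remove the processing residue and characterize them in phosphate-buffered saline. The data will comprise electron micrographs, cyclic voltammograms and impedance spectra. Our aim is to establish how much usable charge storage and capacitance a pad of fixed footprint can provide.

Pads will be cleaned by CO₂-snow jet. Ethanol sonication would bias our estimates downward, since a single minute can detach 5–10 µm portions of the texture without making it look damaged. Snow offers similar stability and generally retains more performance.

We will first quantify cleaning losses from matched images taken before and after spraying, then adopt the least aggressive setting that clears nanoparticles. We anticipate losing features up to 2–4 µm, but evidence for that size is sparse, so we will measure it.

At least three pads per condition, including uncleaned controls, will undergo 45 cycles at 50 mV/s between −0.6 and 0.8 V versus Ag/AgCl. Stability will be judged directly from images bracketing the cycling, because height reconstruction is unreliable on texture this deep.

Only conditions that change much less than the controls will be ranked. The outcomes will be charge storage capacity, calculated as ∫|I|dt over one cycle divided by geometric area, and capacitance per area from a Randles fit. Impedance at 1 kHz discriminates too weakly to guide selection.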